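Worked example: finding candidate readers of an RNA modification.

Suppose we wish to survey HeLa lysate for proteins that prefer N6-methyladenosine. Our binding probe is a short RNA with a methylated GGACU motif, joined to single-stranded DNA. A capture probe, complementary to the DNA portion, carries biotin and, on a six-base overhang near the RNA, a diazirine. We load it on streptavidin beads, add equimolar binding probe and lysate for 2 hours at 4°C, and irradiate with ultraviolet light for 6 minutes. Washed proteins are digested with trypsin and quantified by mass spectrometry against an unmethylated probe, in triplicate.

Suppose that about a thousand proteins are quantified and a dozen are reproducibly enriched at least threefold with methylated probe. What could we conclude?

Let's start with where this design comes from. DNA-templated photolabelling was developed for ligands such as small molecules displayed on DNA. It relies on the ligand staying exposed and intact, with the crosslinker close enough to reach whatever binds. Does our RNA meet those conditions?

We might worry that the capture strand, with its diazirine and biotin, blocks access. To defeat the survey, it would have to cover the motif or crowd out most readers. But it pairs with the DNA portion, leaving the RNA single-stranded, and a YTH-type reader grips only a few nucleotides around the methyl group. The overhang is flexible and the diazirine is tiny. Unless the overhang happens to complement the motif, which we can check from the sequence, substantial obstruction is unlikely. We could miss a bulky complex, but both probes share the same geometry, so crowding would not readily create a dozen methylation preferences.

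Unlike most small molecules, RNA can also be cut by lysate nucleases. We would need to lose most of the bait to erase the signal, or lose it very unequally to fake one. Working at 4°C slows cleavage, and a single methyl group is unlikely to change overall survival threefold. Selective enrichment of about 1% of the quantified proteins fits a functioning bait against a shared background.

So we can conclude that these dozen proteins are credible candidate m6A readers, preferentially captured in this GGACU context. We would expect YTH-family proteins among them as an internal check. Some hits may be partners of a direct reader, and absence from the list does not exclude recognition in another context. We would next compare binding of purified candidates to free methylated and unmethylated RNA.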